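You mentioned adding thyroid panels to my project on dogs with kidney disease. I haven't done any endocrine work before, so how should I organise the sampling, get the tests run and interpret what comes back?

I'd measure total T4, TSH and free T4 by equilibrium dialysis on one serum sample per dog, batched through a single veterinary endocrine laboratory. Ring them first about volumes and research prices, and check that your ethics approval and owner consent cover the extra blood.

Sample dogs with stable disease across the IRIS stages, plus healthy controls of similar age and size. Take about 4 to 5 ml into a plain tube alongside the renal bloods, in the morning after an overnight fast. Let it clot for 30 minutes, spin at about 1,500 g for ten minutes, and freeze two aliquots, ideally at minus 80, although minus 20 will do for a few weeks. Ship one on dry ice and keep the spare, with cases and controls mixed in each batch.

Record creatinine, albumin, urine protein to creatinine ratio, body condition and medication on the same day. Exclude dogs on levothyroxine or recently given steroids, phenobarbital or sulphonamides. Heparin can falsely raise free T4, so sample before giving it, and handle sighthounds separately because their T4 is naturally low.

Expect total T4 to fall as kidney disease worsens, with free T4 often better preserved and TSH usually normal. That pattern is non-thyroidal illness and doesn't call for supplementation. Illness can lower dialysis free T4 too, so two low values don't establish hypothyroidism. How often varies widely between laboratories and is uncertain in stable kidney disease, so ask yours for its figures in sick euthyroid dogs with low total T4, as pooling all sick dogs understates it.

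Low total and free T4 with raised TSH suggests true hypothyroidism, so ask the clinician to review that dog and add thyroglobulin antibodies. Normal TSH doesn't exclude it, as roughly a quarter to a third of hypothyroid dogs have a normal value. Repeat unclear panels in four to eight weeks, though values may stay low while the kidney disease persists.

For analysis, relate hormone concentrations to kidney function as continuous values, allowing for age and albumin, and agree beforehand how to handle results below the reporting limit. If money is tight, run total T4 and TSH on everyone and save serum for dialysis later. The cheaper free T4 immunoassays can classify sick dogs differently from dialysis, so keep to one method throughout.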